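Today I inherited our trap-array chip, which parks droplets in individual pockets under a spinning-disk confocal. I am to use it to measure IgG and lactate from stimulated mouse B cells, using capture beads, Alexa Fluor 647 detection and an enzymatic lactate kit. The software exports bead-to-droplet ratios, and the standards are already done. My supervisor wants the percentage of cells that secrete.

I should load live cells with and without kit and check whole-droplet fluorescence before counting secretors. Cells plus kit can destroy this dye whichever microscope I use, and standards and ratios can both miss it. For each droplet, I will divide the drop from its first reading to its lowest later one by that first reading. My cutoff is three standard deviations above the median for occupied, kit-free droplets. I will report the fraction beyond it as having unmeasurable IgG. Exclusion skews toward low lactate release, so widespread fading means counting secretors from the kit-free chip.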